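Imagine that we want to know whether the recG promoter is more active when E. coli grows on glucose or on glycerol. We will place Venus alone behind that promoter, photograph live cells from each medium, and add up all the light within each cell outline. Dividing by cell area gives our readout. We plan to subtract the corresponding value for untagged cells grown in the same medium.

Now, Venus behind this promoter may ring a bell. In growing E. coli, it yields what look like fixed spots in roughly 30% of cells, even with nothing fused to it. That matters when you count spots to argue that a tagged protein binds forks. For that purpose you need a Venus-only baseline and non-replicating cells, and because results differ between labs, you check the background yourself.

But look at what we are measuring today. We sum the light from the whole cell, and we never score a spot. Free Venus is the very signal we want, and its light counts whether it looks evenly spread or gathered in one place. The unwanted light comes from the cell's own fluorescence and its surroundings, which is exactly what untagged cells measure.

So we keep the plan. Photograph both strains in both media with the same settings, and calculate intensity per unit area. Within each medium, subtract the untagged mean from the reporter mean. Then compare the corrected glucose and glycerol values across independent cultures.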